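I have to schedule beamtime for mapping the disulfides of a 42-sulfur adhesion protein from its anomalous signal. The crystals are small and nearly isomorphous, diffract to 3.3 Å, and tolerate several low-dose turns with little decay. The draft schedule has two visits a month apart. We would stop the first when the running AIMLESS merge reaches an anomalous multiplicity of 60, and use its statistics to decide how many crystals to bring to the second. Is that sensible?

Decay is the usual objection to long collections, but these crystals stand up to repeated turns. I'm less comfortable with letting a faint, processed difference determine how much more to measure. That assumes that any shortfall is random noise. If it comes from imperfect corrections, extra measurements may buy almost nothing.

Our difference is about 1% between Friedel mates, and conventional scaling probably leaves enough error to mask it. The first visit could look hopeless, and I might fill the second with new crystals when the existing data needed reprocessing. In sulfur SAD, the merging program can decide whether the sites are found at all, and I suspect that disulfide mapping is no different.

I'll reserve time between visits to merge every consistently indexed, unmerged set with phenix.scale_and_merge, keeping Friedel mates separate. That locally scaled, anomalously weighted merge, checked against the AIMLESS one, will guide the booking. I'll raise the stopping point too, because a multiplicity of 60 with an overall I/σ near 70 can fall short even in Phenix. I'll budget for 250 or more and an I/σ above 120, as rough guides on limited evidence. If the signal is still weak, the second visit goes to long, low-dose sweeps from good crystals.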